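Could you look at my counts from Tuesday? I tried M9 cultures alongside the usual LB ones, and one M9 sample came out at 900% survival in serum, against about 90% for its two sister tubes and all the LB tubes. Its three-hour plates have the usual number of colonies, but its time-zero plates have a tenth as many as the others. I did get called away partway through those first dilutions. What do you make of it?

That is almost certainly a tenfold dilution slip at time zero, probably an extra step or plating from the wrong tube when you were called away. A starting count ten times too low turns 90% into 900%, and the normal three-hour plates show that this tube ended up just like its sisters. Nothing here suggests an M9 effect.

Record the interruption and exclude that survival value rather than correcting it. If the tubes shared an inoculum, you can check against the sisters' starting counts, which should give about 90%. Don't replate Tuesday's dilutions, as their counts will have drifted.

If you need three M9 replicates, repeat the set with an LB control. Moving each tube back a row after its transfer will keep your place next time.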